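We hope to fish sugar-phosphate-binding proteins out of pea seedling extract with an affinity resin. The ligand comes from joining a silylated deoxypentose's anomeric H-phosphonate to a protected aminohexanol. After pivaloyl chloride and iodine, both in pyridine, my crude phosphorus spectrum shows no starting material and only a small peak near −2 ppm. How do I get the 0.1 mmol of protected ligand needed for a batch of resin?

Most people would add more pivaloyl chloride, but activation also makes the anomeric phosphorus group easier for pyridine to displace. Your sugar may be ending up as an N-glycosyl pyridinium salt.

Switch both steps to sterically shielded 2,6-lutidine. Give four equivalents of linker and 4.5 of acid chloride approximately a day, following conversion by ³¹P NMR. Then apply iodine (1.5 equivalents) in ice-cold 50:1 lutidine/water for an hour. Assuming around 40%, you need at least 0.25 mmol of precursor. Your pairing is unproven, so rehearse it on a small scale.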